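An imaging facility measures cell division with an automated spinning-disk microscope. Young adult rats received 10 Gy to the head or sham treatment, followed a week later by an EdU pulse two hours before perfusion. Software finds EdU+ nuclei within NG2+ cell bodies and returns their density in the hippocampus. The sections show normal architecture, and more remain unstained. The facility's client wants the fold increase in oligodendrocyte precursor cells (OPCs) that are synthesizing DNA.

Most people would first mask the vessels, keep the branched objects, and divide the treated density by the sham density. To see what that ratio contains, consider how a cell gets counted.

EdU enters any cell copying its DNA. NG2 labels OPCs, pericytes and some dividing microglia. The vessel mask removes pericytes, but microglia lie in the parenchyma and mostly stay branched as they divide, even where the architecture is normal. The measured density is therefore T = O + G, with O for OPCs and G for NG2-labeled microglia.

The ratio of T between groups equals the ratio of O only if G is negligible or rises in proportion. Neither is safe to assume. Dividing microglia increase about eightfold under these conditions, generally outpacing OPCs, so the ratio tends to exaggerate a real response.

Define c = G/T within each group. Then O = T(1 − c), which gives:

O_treated/O_sham = (T_treated/T_sham) × (1 − c_treated)/(1 − c_sham).

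If, hypothetically, c were 0.10 in shams and 0.19 after irradiation, a fourfold rise would become 3.6-fold. How often dividing microglia label for NG2 is not well established, so obtain c directly.

1. Label EdU, NG2 and Iba1 together in treated and age-matched sham sections. This is the essential change. CD68 would miss many microglia.
2. Acquire stacks at about 0.5 µm spacing, and require labeling around the nucleus itself, since NG2+ processes often touch microglia.
3. Assign all Iba1+ cells to microglia or macrophages, and nonvascular NG2+/Iba1− cells to presumptive OPCs.
4. Stain further sections for NG2, Iba1 and PDGFRα. Almost every NG2+/Iba1− cell should be PDGFRα+.
5. Calculate c as the Iba1+ fraction of NG2+/EdU+ cells in each group, and apply the formula.
6. Report both dividing populations per cubic millimeter by region, age and time point.

If restaining fails, describe the output as proliferating NG2+ cells that may include OPCs and microglia. Even the corrected ratio does not establish a larger OPC pool or new oligodendrocytes.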